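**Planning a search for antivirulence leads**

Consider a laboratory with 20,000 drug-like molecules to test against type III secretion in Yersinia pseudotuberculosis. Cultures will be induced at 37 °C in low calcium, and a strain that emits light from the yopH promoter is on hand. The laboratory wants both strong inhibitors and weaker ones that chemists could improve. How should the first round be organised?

Secretion can fall by 30–50% while a yopH reporter shines as brightly as ever. The reporter probably depends on feedback that only severe blocks, or blocks at certain steps, set off. A screen that measures secretion only in dim wells therefore loses modest inhibitors without leaving any sign of the loss.

Exported YopM–β-lactamase reveals such inhibition. Treat the fusion strain, pellet the bacteria, and compare nitrocefin turnover in each supernatant with that of solvent controls. Make this the first round, and apply it to all 20,000 molecules.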